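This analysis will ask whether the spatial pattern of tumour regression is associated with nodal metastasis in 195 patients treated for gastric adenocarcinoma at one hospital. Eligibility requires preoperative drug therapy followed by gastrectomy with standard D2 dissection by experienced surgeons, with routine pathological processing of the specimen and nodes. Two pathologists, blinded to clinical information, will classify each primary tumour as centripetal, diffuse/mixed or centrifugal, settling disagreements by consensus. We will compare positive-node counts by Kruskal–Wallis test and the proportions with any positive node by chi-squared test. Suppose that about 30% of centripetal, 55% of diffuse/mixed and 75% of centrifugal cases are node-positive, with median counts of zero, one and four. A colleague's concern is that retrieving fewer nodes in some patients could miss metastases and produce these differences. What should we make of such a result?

To enter the final count, a metastasis must persist through therapy, be removed at surgery, be found in the specimen and appear on a slide. During therapy, some deposits become fibrosis or acellular mucin and are scored negative. This defines the outcome as residual nodal disease, which is appropriate for a study of regression. At surgery, nodes outside the D2 field stay in the patient, but that field is standardised across patterns. At the bench, small or shrunken nodes can remain in the fat, and at sectioning, tiny deposits can remain in the block. These losses lower counts in every group, and if similar across groups, they tend to blur differences.

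The colleague's explanation therefore requires much greater losses in centripetal cases. Some imbalance is conceivable, since nodes that respond well can be harder to find. However, reducing a true positivity of 75% to an observed 30% means missing every involved node in 60% of affected patients. As a rough calculation, randomly losing half the nodes would misclassify half of patients with one positive node, a quarter of those with two and only 6% of those with four. It would also reduce a median of four to about two, rather than zero.

Producing the whole gap would thus require centripetal specimens to yield only a small fraction of the nodes found in centrifugal ones. Standard D2 dissections commonly yield roughly 25 to 40 nodes, and with experienced surgeons and one pathology service, a difference of a few nodes between groups is far more plausible. Tabulating the yields already recorded in the pathology reports would document this.

The result should be read as a real, strong association between regression pattern and residual nodal metastasis, with the lowest burden in centripetal cases and the highest in centrifugal cases. Variable retrieval may misclassify a few patients, but it is not a credible explanation for a gradient this large.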